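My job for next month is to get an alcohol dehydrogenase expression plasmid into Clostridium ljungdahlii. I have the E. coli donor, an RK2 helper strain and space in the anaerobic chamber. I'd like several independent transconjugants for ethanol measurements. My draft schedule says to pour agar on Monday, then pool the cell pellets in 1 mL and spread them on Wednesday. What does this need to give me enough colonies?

I need to pour the agar now. In this kind of mating, Monday's plates would cost me transconjugants on Wednesday, and spreading a whole millilitre would cost me more. With only a few per million recipients to expect, I can't spare them. Concentrating the cells fixes just part of it, since 100 µL on two-day-old agar does only about as well as 1 mL on two-week-old agar. I'll book the mating for two weeks after pouring, keep the cell numbers, and spread about 100 µL of concentrated mixture on each well-dried, anaerobic plate.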